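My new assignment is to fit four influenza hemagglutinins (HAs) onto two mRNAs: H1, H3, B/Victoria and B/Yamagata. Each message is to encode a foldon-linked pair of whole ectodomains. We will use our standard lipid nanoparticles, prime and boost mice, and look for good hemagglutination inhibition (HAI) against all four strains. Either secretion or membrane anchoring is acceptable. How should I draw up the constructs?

Two chains give me two leading positions and two trailing ones, and I shouldn't assume that they are equal. A trailing domain starts from a linker where it would normally have a freshly cut end. Some proteins are indifferent to this and others work poorly, so the front places should go to those that need them.

The tidy arrangement would be an A pair and a B pair, but that forces one B HA to trail. B/Victoria behind another B HA can leave mice below an HAI titer of 1:40 even after boosting. Perhaps it needs its own N-terminus to fold and trimerize, although that remains a guess. Extra foldons and long linkers can't be counted on to rescue it. I could end up with four antigens encoded and only three useful responses. Influenza A HAs, by contrast, stay immunogenic downstream.

So each B HA will lead its own chain, immediately after the signal peptide, with an A HA behind it: Victoria with H3, say, and Yamagata with H1. For Yamagata this is a precaution, since the known penalty concerns one Victoria strain. I'll flank the joining foldons with glycine-rich linkers and reserve the C-termini for future additions. Anchoring seems to matter little, so I'll use secreted forms, verify their full length, and measure all four HAI responses against separately encoded controls.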